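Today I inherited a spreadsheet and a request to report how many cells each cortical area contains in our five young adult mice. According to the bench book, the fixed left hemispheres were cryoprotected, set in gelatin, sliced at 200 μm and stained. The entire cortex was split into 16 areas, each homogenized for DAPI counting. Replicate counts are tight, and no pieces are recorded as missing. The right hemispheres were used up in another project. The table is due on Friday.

These numbers describe what reached the homogenizer, and I need what was in the brain. After this much slicing and handling, only about 70-75% of the nuclei may remain, even when every piece seems accounted for. Tight replicates show only that the suspensions were sampled consistently.

Ideally I would count each opposite cortex intact, divide by that mouse's regional sum, and scale its areas by the ratio. With those hemispheres gone, I have to borrow a factor. Our preparation is the kind for which about 1.4 is reasonable, so I will multiply every count by 1.4 and then average. The column will read "estimated using a borrowed factor", with raw values beside it. The factor is not well established, so I will also show results at 1.25 and 1.6 as a minimum allowance.

Each area's share will stay the same, and if some areas lost disproportionately, this will not fix them. From our next few mice I will request both hemispheres, one sectioned and one intact with matched boundaries, to measure our own ratio.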